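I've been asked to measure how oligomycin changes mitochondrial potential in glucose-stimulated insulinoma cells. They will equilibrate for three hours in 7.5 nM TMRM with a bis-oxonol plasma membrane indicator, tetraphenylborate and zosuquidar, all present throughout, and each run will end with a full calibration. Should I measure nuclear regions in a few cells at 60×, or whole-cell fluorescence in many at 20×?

I'll be drugging the organelle that generates my signal, so could the readout change independently of potential? Enzymologists meet this when a mutation slows the trapping reaction used to detect an enzyme's closure, and closure gets the blame.

With quench-mode rhodamine 123, oligomycin can dim mitochondria whose brightness is assumed to be fixed, and whole-cell traces then show a false hyperpolarization. That requires a quenching load of dye, though. At 7.5 nM, TMRM is nonquenching. Mitochondrial light follows the amount taken up, and nothing in my analysis assumes that it is constant.

Nuclear regions would therefore cost me cells and photons for no benefit. I'll record whole cells at 20× in both channels, and convert to millivolts with the usual calibration and redistribution model.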